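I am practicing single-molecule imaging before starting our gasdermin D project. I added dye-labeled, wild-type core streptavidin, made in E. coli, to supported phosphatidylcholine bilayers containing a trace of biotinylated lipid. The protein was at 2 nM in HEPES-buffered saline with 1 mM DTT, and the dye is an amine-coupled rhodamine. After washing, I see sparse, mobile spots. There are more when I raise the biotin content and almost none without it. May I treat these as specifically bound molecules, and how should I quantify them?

Your protein is held by biotin, and core streptavidin has no cysteines. It therefore has no thioester anchor or thiol contacts for DTT to disturb. With nanomolar mouse gasdermin D, the same buffer can suppress membrane association and leave misleadingly few spots. The evidence for that is mixed across groups, so test both buffers when that project begins. It gives you no reason to alter this experiment.

Your biotin dependence supports specific binding, and you can quantify it in the ordinary way. Choose several fields per bilayer without looking at their spots first. Apply a fixed detection threshold to the first frame, divide the count by the imaged area, and subtract the density on biotin-free membranes. Average within each bilayer, then plot the values from independent bilayers against biotin content.

Track the spots to flag immobile material stuck at defects. Remember that amine labeling puts a variable number of dyes on each tetramer, so a doubly bright spot may still be one molecule, and unlabeled molecules go uncounted.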